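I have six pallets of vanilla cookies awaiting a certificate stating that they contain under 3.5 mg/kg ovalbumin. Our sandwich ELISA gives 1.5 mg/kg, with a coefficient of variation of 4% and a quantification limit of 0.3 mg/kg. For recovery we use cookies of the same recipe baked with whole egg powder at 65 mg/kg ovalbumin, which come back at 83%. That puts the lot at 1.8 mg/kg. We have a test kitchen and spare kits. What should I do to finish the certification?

Measure recovery in cookies baked with egg at levels around 3.5 mg/kg, and keep the pallets on hold until you have. Your 83% applies to a cookie containing nearly twenty times the limit. With the recipe and oven unchanged, recovery at a few mg/kg can be as low as 35–40%, which would put your lot near 4 mg/kg. It fails at any recovery below 1.5/3.5, or about 43%. Your 4% variation shows only that the reading is repeatable, and the kit's quantification limit says nothing about losses in baking.

First, dilute the egg powder into flour to make a uniform premix. Use it to prepare doughs aimed at 1.75, 3.5, 7 and 17.5 mg/kg in the finished cookies, plus an egg-free blank. Bake them as in production.

Second, weigh each cooled batch. Its true concentration is the mass of ovalbumin added divided by that finished weight.

Third, run several extractions of every batch together with fresh extractions of the lot. Calculate recovery at each level as the mean reading over the true concentration. A common factor is acceptable only where those recoveries are demonstrably constant.

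Fourth, if they vary, convert the lot's reading y using the references immediately below and above it. Where these contain c1 and c2 and read y1 and y2, the lot contains c1 + (y − y1)(c2 − c1)/(y2 − y1). Should it read below your lowest egg-containing batch, do not extend the line downward.

Finally, bake another 3.5 mg/kg batch from a fresh premix to verify the curve. Sign only if the lot's reading is lower than this batch's by more than your measurement uncertainty.

Routine LC-MS/MS is an unreliable shortcut, since its detection limit may exceed your specification. The size of the recovery drop is not established across kits and recipes, so the certificate must rest on your own bakes.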